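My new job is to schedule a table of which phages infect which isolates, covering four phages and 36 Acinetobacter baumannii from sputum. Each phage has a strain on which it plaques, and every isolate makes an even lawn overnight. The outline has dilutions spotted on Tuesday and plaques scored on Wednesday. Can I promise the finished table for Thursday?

Slow or patchy lawns would normally threaten the date, but these isolates don't have that problem. The weak point is that every "no" would rest on one conspicuous effect failing to appear. Something can be active and stop short of that effect, so activity gets undercounted. Corals in dimethylformamide can look fine by survival and bleaching while ejecting their digestive filaments in distress.

Plaques are my conspicuous effect, and Thursday's table could overstate resistance. A. baumannii phages can replicate in broth on strains where spots show nothing or only clearing. The reason isn't known, and a quick growth curve can miss them as well.

So I'll promise lawn results for Thursday and book another week for the plaqueless pairs. Each gets three 6 ml LB cultures with about 10^4 PFU/ml on Monday, then 1:100 transfers on Tuesday and Wednesday, alongside known-host, phage-only and bacteria-only controls. I'll filter samples before each transfer and on day three, and titre them on the plaquing strains. On that Friday, with clean controls, pairs well above carryover go into a separate column headed "replicates in liquid".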